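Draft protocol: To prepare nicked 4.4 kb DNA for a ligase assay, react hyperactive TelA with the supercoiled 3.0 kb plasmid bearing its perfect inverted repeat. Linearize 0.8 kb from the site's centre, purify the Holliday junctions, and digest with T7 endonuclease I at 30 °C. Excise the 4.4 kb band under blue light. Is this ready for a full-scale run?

Comments: The yield rests on a cleavage pattern borrowed from other substrates. Wherever an enzyme cuts more than its model allows, the intended product can become a minor one. Yours needs two 2.2 kb arms to remain connected, so you risk spending the batch for very little.

Even brief T7 endonuclease I digests reduce these TelA junctions mainly to separate arms, as if every strand were cut. Why is uncertain, and making the centre asymmetric may not help. Run a pilot first.

1. Expect mostly 2.2 and 0.8 kb, with less at 4.4, 3.0 and 1.6 kb.
2. Include undigested junction and digested unreacted linear plasmid to reveal other sources of arms.
3. Try less than 3 units, sampling at several times up to 10 minutes.
4. Scale up only if some condition leaves enough 4.4 kb product.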